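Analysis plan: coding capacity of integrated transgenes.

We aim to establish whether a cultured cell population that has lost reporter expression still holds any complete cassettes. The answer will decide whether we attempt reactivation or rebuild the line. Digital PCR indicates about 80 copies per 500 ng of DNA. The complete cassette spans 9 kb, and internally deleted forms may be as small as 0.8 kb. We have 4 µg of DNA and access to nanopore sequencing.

Finding complete cassettes requires that long molecules survive amplification. After pre-amplification and molecular tagging, we will run four ten-cycle long-range PCR rounds. Between rounds, we will clean with 1.0× beads, elute in 30 µl, and carry 10 µl into fresh mix.

We will not fractionate beforehand. Compounding guessed efficiencies predicts takeover by deleted forms, but is far too pessimistic for purified, restarted rounds, which should retain full-length products. Because supporting evidence is limited, we will compare deduplicated lengths with limiting-dilution products before interpreting any absence, and fractionate only if long forms are missing.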